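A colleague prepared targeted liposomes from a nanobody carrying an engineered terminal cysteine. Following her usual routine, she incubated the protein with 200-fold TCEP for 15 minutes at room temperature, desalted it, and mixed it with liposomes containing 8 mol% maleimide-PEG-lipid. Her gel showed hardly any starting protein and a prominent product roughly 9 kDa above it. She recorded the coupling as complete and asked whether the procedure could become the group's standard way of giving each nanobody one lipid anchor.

Cut the reduction to 5 minutes at room temperature, or 15 minutes on ice, and lower the maleimide-lipid to about 4 mol% before adopting this procedure. Those changes favor one anchor while keeping coupling efficient.

The loss of starting protein shows only that it reacted. The number of attachments is roughly (conjugate mass − free nanobody mass) / PEG-lipid mass, so with a typical 3 kDa lipid, her shift suggests three. Burial does not reliably protect a nanobody's internal disulfide from TCEP. Once it opens, there are three thiols, and a dense maleimide surface can take them all. She should test this before attributing the shift to PEG's behavior in gels.

1. Reduce portions with 200-fold TCEP under each mild condition, retaining the original treatment as a reference. Spin desalt each immediately.
2. Prepare liposomes with 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid, along with a few other proportions at the same total PEG. Expect yield to suffer at 1–2% maleimide.
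3. Couple at the intended loading, within 12–500 maleimides per nanobody, remembering that efficiency falls at the highest protein loadings. Use pH 7.4 for 2 hours at room temperature, then 4 °C overnight.
4. Add 100-fold cysteine over maleimide, and run undialyzed samples on SDS-PAGE alongside free nanobody.
5. Score both conjugated / (conjugated + free) and the share of conjugate carrying one lipid, and choose conditions where both are high. A heavy band that recedes with milder treatment indicates over-reduction, while extra free protein suggests too little reduction or maleimide.
6. Confirm specific binding with receptor-positive cells, receptor-negative cells and free nanobody competition.

The starting values come from gels of a single nanobody, so each new one needs this comparison. Extra anchors might disturb folding or orientation, but a loss of binding has not been shown. Mass spectrometry can settle the exact count.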